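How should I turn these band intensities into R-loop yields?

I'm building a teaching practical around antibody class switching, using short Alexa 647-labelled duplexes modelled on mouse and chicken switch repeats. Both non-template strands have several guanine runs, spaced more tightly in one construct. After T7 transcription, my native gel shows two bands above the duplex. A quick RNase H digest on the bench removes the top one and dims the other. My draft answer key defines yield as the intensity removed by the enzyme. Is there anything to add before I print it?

Best answer: I would change that definition, because the dimmed band may still be R-loop. Your lower shift is probably an R-loop whose displaced DNA has folded into a G-quadruplex (G4), and the top one an R-loop with a DNA:RNA hybrid G4. The lower kind can partly resist gentle digestion, especially when its loops are short. Your key would miss the survivors' entire share of the lane, probably penalising the tightly spaced construct more.

Have students apply this formula to the sample that received no RNase H:

Yield (%) = 100 × (top shift + lower shift) / total lane DNA.

Validate it on each construct as follows.

1. Prepare a G4-only marker in 100 mM KCl and 40% PEG-200, cooling the DNA from 95 °C at 1 °C per minute. It should migrate slightly behind duplex and well ahead of both shifts. Transcribing it should mainly give the lower shift.
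2. Set up a reaction containing 1 mM ITP and 4 mM GMP in place of GTP. The weakened hybrid should leave neither shift.
3. Set up another with 7-deaza-GTP and GMP in place of GTP. Only the top shift should go.
4. Halt a normal 20 µL reaction with about 1 µM competitor promoter DNA, then give it 2.5 U RNase H for 5 minutes at 25 °C.
5. Quench everything, unheated, in about 10 mM EDTA and 0.08% SDS, which releases polymerase. Include untranscribed and undigested samples, and run 10% native polyacrylamide at 4 °C for roughly an hour.
6. Image by exciting the dye itself, since stains also pick up RNA.
7. Report each band and the transcription time. Give resistance separately as the lower shift's lane fraction after digestion over its fraction before.

Leave out bands that persist with ITP or match the marker unless you have further evidence. If these indirect controls conflict, test for labelled RNA.

Protection isn't seen consistently across labs, and 15 minutes at 37 °C can clear even short-loop R-loops. Try time courses at both temperatures, next to the marker, before printing.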